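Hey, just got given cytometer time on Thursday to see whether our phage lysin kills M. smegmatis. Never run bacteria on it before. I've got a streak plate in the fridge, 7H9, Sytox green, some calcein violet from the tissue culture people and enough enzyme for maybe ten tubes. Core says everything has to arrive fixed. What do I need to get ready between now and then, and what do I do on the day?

Start a culture today, since a fridge colony can take two or three days to get going. Use 5 mL of 7H9 with 0.2% glycerol, 0.05% Tween 80 and ADC if available, shaking at 37°C. On Wednesday evening, make several dilutions (roughly OD 0.005 to 0.02) so one is near 0.5 next morning. Get methanol-free formaldehyde, filtered buffer and agar plates. Check that the calcein is the AM ester, and ask the core about 405 and 488 nm lasers and their required fixation. Rehearse without enzyme if you can.

On Thursday, wash cells into lysin buffer with Tween, let clumps settle for ten minutes and dilute the top layer to OD 0.1 to 0.2. Using 200 µL per tube, try three fourfold-spaced doses in duplicate for two hours at 37°C, saving the remaining enzyme for a repeat. Include buffer-only, heat-killed (80°C, 20 minutes), unstained and single-dye controls.

Before staining, spot tenfold dilutions on agar and count colonies in about three days, because that's your real evidence of killing. Stain the rest with about 5 µM calcein for 45 to 60 minutes at 37°C in the dark, adding 0.5 µM Sytox for the last 15. Pellet and remove the supernatant with its free dye. Fix, typically in 4% formaldehyde for 30 minutes, wash and read that day.

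Ask the core to help set log scatter and a low side-scatter threshold, using a buffer blank to identify noise. Run slowly, set gates on your fixed controls and collect 20,000 bacterial events. Live cells should be calcein positive and damaged ones Sytox positive. Draw the Sytox boundary around the whole live cluster in the dual-stained, buffer-only tube, since live cells carry some background. Compare counts per volume too, because lysed cells simply vanish.

Both stains survive fixation in TB, where healthy log-phase cells read about 90% calcein-only or better. M. smegmatis may differ, but if your untreated cells read much lower, check gates and culture age before trying an extra wash ahead of fixation.

If nothing happens, try overnight exposure with the spare enzyme, as the mycobacterial outer membrane often keeps lysins out.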